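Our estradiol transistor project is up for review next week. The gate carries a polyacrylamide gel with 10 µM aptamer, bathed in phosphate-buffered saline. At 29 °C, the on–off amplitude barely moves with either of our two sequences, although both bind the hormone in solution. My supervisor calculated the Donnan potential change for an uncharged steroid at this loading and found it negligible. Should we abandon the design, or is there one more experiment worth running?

Run a temperature series before giving up. The Donnan calculation leaves out capacitance, which varies roughly as permittivity times area divided by layer thickness. An uncharged hormone that makes DNA fold or stretch can evidently produce a signal that way, even at your loading and salt.

That route requires a change of shape, though, and at 29 °C your sequences may already be folded for binding. Cooler or warmer gels might respond, possibly in opposite directions.

Take triplicate gels of both sequences and a matched nonspecific control through 18, 21, 25, 29, 35 and 37 °C. At each, establish a stable blank, dose upward with 15-minute incubations, and plot amplitude minus blank, negative values included. Label each convincing curve with its own polarity, and see whether non-faradaic impedance tracks it. Also run calorimetry at 29 °C in your saline, since binding heat there would support a silent readout.

If a responsive range emerges, operate well inside it. The precedent is limited to cortisol, so success is uncertain, and immobilization could also have weakened binding.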